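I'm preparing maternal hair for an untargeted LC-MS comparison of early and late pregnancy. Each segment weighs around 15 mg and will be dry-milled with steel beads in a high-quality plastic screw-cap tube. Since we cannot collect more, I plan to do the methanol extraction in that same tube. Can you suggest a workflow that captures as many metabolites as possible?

A one-tube extraction could give you a long feature list padded with plastic contaminants and missing real metabolites. Milling abrades even good tubes, solvent extracts the damaged surface, and the resulting ion suppression survives blank filtering.

Instead, tare a clean tube for each segment. Move the dry powder across, leaving beads and stuck residue, and weigh it before adding methanol. Express every signal per milligram transferred to correct for the loss.

The supporting evidence is slim, so first compare the background of milled blanks with and without transfer.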